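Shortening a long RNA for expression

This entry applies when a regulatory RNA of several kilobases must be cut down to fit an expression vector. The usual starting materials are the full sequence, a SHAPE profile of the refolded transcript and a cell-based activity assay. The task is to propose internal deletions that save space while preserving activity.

1. Predict full-length structures with and without SHAPE, allowing unlimited pairing distance. Restraints favor the dominant refolded state, so essential distant partners can look dispensable even after suboptimal sampling.
2. Provisionally protect both strands of probable long-range helices from either prediction. Include reactive or locally paired strands, because they may find their partners only in cells.
3. Test shared helices and those unique to each fold by compensatory mutation, because their reliability is unknown.
4. Delete around supported pairings and assay every shortened construct, since both predictions can miss contacts.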